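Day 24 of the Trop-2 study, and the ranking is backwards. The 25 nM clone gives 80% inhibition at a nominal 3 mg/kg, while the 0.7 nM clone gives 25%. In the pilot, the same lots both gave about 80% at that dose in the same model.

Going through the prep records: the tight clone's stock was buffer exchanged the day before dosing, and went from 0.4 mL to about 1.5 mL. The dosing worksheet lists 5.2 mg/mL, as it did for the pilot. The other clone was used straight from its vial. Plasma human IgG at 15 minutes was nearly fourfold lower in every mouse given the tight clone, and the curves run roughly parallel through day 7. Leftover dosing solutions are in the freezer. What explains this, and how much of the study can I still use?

The tight clone was almost certainly underdosed because the worksheet kept its old concentration. Going from 0.4 to 1.5 mL dilutes 5.2 mg/mL to about 1.4 mg/mL, so those mice received roughly 0.8 mg/kg, or slightly less with recovery losses. That matches the nearly fourfold lower plasma level at 15 minutes. Parallel curves argue against faster clearance, and the consistency across mice argues against missed injections.

To confirm it, thaw both dosing solutions and measure them in your human IgG assay, each against its own original lot. A280 also works if the concentration is sufficient and you correct for payload and vehicle. Expect the tight clone at about 27% of nominal. If it is much lower, suspect additional loss during exchange. If it is near nominal, check injection volumes and the plasma assay's response to that clone, then run SEC for aggregates.

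Much of the study remains usable:

- The controls and the 25 nM arm stand, and that arm reproduces your pilot.
- The tight clone's arm is valid as a low-dose group, reported at its measured dose with the deviation documented.
- The PK is usable after dose normalization, although seven days may not define the terminal half-life.
- The equal-dose ranking is lost. You cannot scale up the 25% inhibition, because response is not proportional to dose.

Finish the study as planned, since topping up now would not restore the comparison. Then repeat both clones at 1 and 3 mg/kg with vehicle, using about eight mice per group. If animals are tight, prioritize 1 mg/kg, because the pilot suggests 3 mg/kg will not separate them.

For the repeat, require a fresh concentration measurement after any stock handling, and assay the 15-minute plasma that same week, while there is still time to restart. Relabel any remaining exchanged stock now so nobody else uses it at 5.2 mg/mL.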